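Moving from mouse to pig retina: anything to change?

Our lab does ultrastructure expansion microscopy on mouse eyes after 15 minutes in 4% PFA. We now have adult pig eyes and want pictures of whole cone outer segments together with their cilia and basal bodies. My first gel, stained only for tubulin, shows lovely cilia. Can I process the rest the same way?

**Best answer:** Test the fixation first. In dogs, that brief fix leaves outer segments torn and swollen while cilia look normal, so tubulin can mislead you. Fixing eyecups in 4% PFA for 3 hours, then 2% for 24 hours, preserves them better without noticeably limiting expansion or shifting ciliary proteins.

Pigs may differ, so run both schedules on matched tissue, keeping SDS denaturation at 95°C for 90 minutes. Compare rhodopsin and cone arrestin staining with an unexpanded section, and choose the schedule giving intact outer segments, usable signal and roughly fourfold expansion.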